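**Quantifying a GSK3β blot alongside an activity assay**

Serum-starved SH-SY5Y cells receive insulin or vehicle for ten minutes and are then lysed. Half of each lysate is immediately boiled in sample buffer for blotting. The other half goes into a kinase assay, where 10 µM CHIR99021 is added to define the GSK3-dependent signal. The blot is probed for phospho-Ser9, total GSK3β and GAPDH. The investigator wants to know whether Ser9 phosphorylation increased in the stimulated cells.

Living cells exposed to CHIR99021 for long periods, such as SH-SY5Y at 10 µM for 24 hours, can lose GSK3β protein. Their totals need not match vehicle, and phospho/total can rise without additional phosphoprotein. Here, however, the compound touched neither the cells nor the blotted material, and ten minutes of insulin should leave abundance essentially unchanged. The conventional calculation therefore applies. Confirm even loading with GAPDH, divide phospho-Ser9 by total GSK3β in each lane, and divide the insulin ratio by the vehicle ratio. A value reproducibly above one indicates increased phosphorylation.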